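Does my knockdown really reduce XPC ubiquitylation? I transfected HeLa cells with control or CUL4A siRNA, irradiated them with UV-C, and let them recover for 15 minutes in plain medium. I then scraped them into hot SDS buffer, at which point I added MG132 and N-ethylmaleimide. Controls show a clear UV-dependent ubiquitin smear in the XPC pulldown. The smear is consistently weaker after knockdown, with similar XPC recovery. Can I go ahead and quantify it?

You can, and the straightforward interpretation is reasonable. MG132 would deserve attention if living cells had sat in it before irradiation. Such exposure to a proteasome or p97 inhibitor can blunt the UV response, apparently by using up available ubiquitin. Labs have had varying results with that, so anyone pretreating should check against solvent alone. Your MG132 went in at lysis, after the conjugates had formed, and could not have limited their production.

Measure the same region above XPC in every lane, subtract background, and divide by the XPC recovered. Set the unirradiated control siRNA sample to one, then compare the UV-induced increase between control and knockdown across independent transfections. Each siRNA needs its own unirradiated lane.

Complete the usual RNA interference controls by confirming loss of CUL4A protein and repeating with a second siRNA or a resistant rescue construct. If those agree, you can conclude that CUL4A contributes to UV-induced XPC ubiquitylation. Your harvesting protocol can stay as it is.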